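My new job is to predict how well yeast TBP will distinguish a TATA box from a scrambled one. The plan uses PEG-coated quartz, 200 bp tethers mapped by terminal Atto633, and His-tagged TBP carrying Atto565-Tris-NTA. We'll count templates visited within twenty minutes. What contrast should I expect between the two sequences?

Both sequences carry an exposed foreign group, and such additions can rewrite a molecule's contacts. Tau can stop binding cells when an enzyme is fused to its N-terminus, probably because a binding region gets masked.

My risk runs the other way. There is qualitative evidence that Atto633 attracts Atto565-Tris-NTA on polystyrene. On PEG that's only a suspicion, but coating the slide shouldn't keep two dyes apart. Both counts could rise, making TBP look less selective. I can't predict the true contrast, which may really be small.

I'll make the dye removable, since bleaching leaves its remains attached. A unique NdeI site goes six bases from the labelled primer's 5′ end. I'll map, digest and wash before adding TBP. Comparing cut and uncut scrambled DNA, with labelled TBP and with free label, should expose any sticking. Digestion stays in unless they match.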